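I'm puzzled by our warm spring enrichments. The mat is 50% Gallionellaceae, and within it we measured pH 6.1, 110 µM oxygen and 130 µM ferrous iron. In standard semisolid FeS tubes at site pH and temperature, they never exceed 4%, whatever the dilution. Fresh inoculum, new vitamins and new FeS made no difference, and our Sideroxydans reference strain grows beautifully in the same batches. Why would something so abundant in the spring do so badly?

My best bet is the gradient. Your mat has plenty of oxygen and ferrous iron together, whereas bands in semisolid tubes get far less of both. Your Sideroxydans only shows that the tubes suit a strain already at home in them. With half the mat as your target, dilution should have helped if competition were the only problem.

Liquid lets more oxygen down, but cells can sink with their oxides onto the nearly anoxic FeS, so give them a shelf beside it. Set 1 to 2 mL of medium with 0.5% agarose in a 10 mL tube. Tilt it 45° and set 0.5 to 0.8 mL of FeS agarose on one side, leaving part of the base bare. Add 4 mL of liquid medium under air. Check oxygen by microelectrode and iron with ferrozine at the shelf in blanks, adjusting plug size or liquid depth towards your mat's values.

The medium may also differ too much from the spring in salts, ammonium, phosphate or trace metals, so match its major ions and alkalinity. Agarose can feed competitors, and FeS can release some sulfide.

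I'd compare shelf and semisolid tubes, each with either your medium or a matched one (or filter sterilized spring water). Add a fifth treatment of spring water without a plug, with about 130 µM ferrous chloride under roughly 10% oxygen and enough CO2 to hold pH 6.1. Check its iron and top up once or twice daily as needed. Use fresh, gently dispersed mat at 10⁻² to 10⁻⁶, at site temperature, with blanks.

Success in both shelf sets implicates the gradient or gel, success only in matched medium implicates the recipe, and success only in the fed bottles points to the iron source or oxygen. Sample around days 3, 7 and 14, including shelf deposits and flocs on the glass, and use qPCR if possible, since percentages can hide an early burst of growth. Sequence the best tubes, as the shelf may not suit your dominant lineage. Look at the original mat under the microscope too, as stalk formers often prefer liquid and twisted stalks give you an easy marker.

If nothing works, run spring water slowly over glass slides in a flow cell at the site, then inoculate from the young growth.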